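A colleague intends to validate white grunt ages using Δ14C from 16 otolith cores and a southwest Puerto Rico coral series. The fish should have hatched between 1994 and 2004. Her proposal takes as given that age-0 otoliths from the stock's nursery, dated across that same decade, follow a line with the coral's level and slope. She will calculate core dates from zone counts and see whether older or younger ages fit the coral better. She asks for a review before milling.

The question to ask of a borrowed series is whether it sits where the local fish do. If it lies higher during the bomb decline, cores match it at dates that are too recent, and the resulting ages are too low even when the coral fit is excellent.

Here the nursery's age-0 otoliths answer that question. They share the coral's level and slope over the very years in which the adults hatched, so there is no gap to turn into an age bias. Further reference sampling would repeat a comparison she already has.

She should date each core as capture year minus zone count, plus spawning time as a fraction of the year, plus half the years covered by the core. She can then compare summed squared residuals for the original ages and for shifts of one, two and three years in both directions. The counts are supported if zero shift fits best, though an almost equal neighbour leaves room for a year's error.

I recommend approving the proposal with the coral as its reference.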